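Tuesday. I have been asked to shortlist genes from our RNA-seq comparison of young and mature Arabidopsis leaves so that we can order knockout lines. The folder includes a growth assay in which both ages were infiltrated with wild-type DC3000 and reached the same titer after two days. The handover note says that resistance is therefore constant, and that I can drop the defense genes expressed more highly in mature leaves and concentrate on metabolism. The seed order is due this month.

The whole filter rests on that growth assay, and it shows only that the wild type grows equally. DC3000 produces coronatine, which dampens salicylic acid defenses within the leaf and probably explains why this strain can hide an age difference. I could be discarding the very genes that protect mature leaves. I will keep them until I have counts from a coronatine-deficient mutant.

1. I will request an existing mutant and its parent and run them together. The mutant comparison will decide the filter, and a pilot will tell me whether I need extra replication.
2. I need short-day plants aged five to seven weeks, each supplying both ages from beyond leaf ten. A cyclin B1 reporter can identify leaves still dividing across more than half their area. I will skip those that are merely expanding and use full-sized, nonsenescent leaves as the mature group. I must also check that these stages match the RNA samples.
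3. I will syringe-infiltrate each strain at OD600 0.0002 in 10 mM MgCl₂ and make sure the starting counts agree.
4. At 48 hours, I will take eight samples for every age and strain, with four discs from different leaves per sample. I need three independent runs.
5. I will compute young minus mature mean log₁₀ CFU/cm² for each strain, attach confidence intervals, and test the age × strain interaction.
6. Reports from other labs are inconsistent, so I want a second check here. I will measure PR1 a day after spraying water or 50 µM benzothiadiazole and look for stronger induction in mature leaves.

If only the mutant favors young leaves, the defense genes stay on the shortlist. I should not restrict them to NPR1 targets, since the age difference can persist without NPR1. If both differences sit tightly around zero and PR1 induction is similar, giving metabolism priority is reasonable. Meanwhile, I can order the metabolic lines we want either way.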